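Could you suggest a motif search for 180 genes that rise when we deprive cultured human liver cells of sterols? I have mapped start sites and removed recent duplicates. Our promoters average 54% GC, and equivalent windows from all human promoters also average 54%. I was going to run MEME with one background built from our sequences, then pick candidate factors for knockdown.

A motif finder reports words that are surprising under its background, so the background determines what can be seen. That causes trouble when promoters are unusually AT-rich: a model trained on them can hide real AT-rich sites that a genome-wide promoter model would reveal. Such sets need both searches. Yours has the same GC content as human promoters generally, so the two models should be much alike, and your single background is reasonable.

1. Build it as you intended and search the 200 bases upstream of each start. Extend to 500 afterwards, bearing in mind that longer windows can weaken a signal.
2. Compare the output with known binding matrices. SREBP and NF-Y sites are sensible positive controls for sterol depletion, so look for them before trusting any absence.
3. Confirm candidates by their enrichment over dinucleotide-preserving shuffles, their proximity to start sites and their conservation, correcting for the number examined.
4. Choose knockdown targets among the factors that match well-supported motifs and are expressed in your cells.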